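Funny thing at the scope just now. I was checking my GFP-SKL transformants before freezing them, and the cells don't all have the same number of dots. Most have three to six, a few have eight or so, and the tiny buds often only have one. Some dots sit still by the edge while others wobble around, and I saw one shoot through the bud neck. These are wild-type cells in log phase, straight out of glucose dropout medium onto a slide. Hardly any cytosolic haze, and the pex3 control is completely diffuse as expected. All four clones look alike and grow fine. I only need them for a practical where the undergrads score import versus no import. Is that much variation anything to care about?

No, that is just what healthy wild-type cells look like. A handful of peroxisomes per cell is normal on glucose, and small buds have fewer because they are still inheriting theirs. The stationary dots are anchored at the cortex, and the one shooting through the neck was being carried along an actin cable by Myo2.

Clear dots with little haze, against a diffuse pex3 control, are all your practical needs. Freeze two clones in 15% glycerol at −80 °C, along with the control.

For the class, use fresh log-phase cultures in the same medium. Have the students score dots versus diffuse glow regardless of dot number, skip cells with no signal, and focus up and down, since a single plane can miss a cell's few peroxisomes.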